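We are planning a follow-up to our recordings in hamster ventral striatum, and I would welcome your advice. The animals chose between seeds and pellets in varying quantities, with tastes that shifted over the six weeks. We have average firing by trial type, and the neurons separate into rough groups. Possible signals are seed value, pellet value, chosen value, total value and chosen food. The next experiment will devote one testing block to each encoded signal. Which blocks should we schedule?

Fix the number of blocks first, using regression and adding signals while each explains at least another 5% of responses. Next, run spherical k-means on centred, unit-length responses. For every subset of that size, assign responses to their nearest signal, allowing either sign. Schedule the subset whose assignments share the highest adjusted mutual information with the clusters.

Letting that score choose the number too would risk leaving real signals untested. Your value signals are correlated, and shifting tastes probably blend their clusters. Since the loss is uncertain, check recovery on simulated data resembling yours.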